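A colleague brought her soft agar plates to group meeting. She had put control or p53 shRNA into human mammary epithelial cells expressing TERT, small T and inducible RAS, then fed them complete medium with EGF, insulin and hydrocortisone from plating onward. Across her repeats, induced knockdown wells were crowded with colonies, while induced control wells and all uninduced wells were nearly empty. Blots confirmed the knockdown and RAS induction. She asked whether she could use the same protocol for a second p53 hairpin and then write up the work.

She should keep the protocol and go ahead with the second hairpin. Continuous EGF, insulin and hydrocortisone cause trouble when they allow p53-intact cells to form abundant colonies, leaving little room for knockdown to add more. In that case, omitting the three supplements for the first three days in agar, with RAS switched on, can lower the background and expose the difference.

Her induced controls are already nearly empty in complete medium, and the blots show that failed induction is not the reason. There is no background to remove. A deprivation period would add work and complicate the interpretation, because the counts might then reflect survival of that stress as well as growth without attachment.

She should plate the new hairpin alongside the control shRNA at the same density, retain the uninduced wells, feed as before, and apply one colony size threshold across biological replicates. If the second hairpin agrees with the first, she can report that p53 knockdown promotes anchorage-independent growth of these RAS-induced cells in complete medium.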